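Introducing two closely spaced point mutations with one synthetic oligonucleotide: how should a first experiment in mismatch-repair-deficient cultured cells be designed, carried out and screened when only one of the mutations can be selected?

Put both changes on one 25-mer, with the selectable one central as a locked nucleic acid (LNA) and the other as close as possible, ideally within six bases. Both arms get trimmed, so protect the second change. In the 5' arm, which appears to be cut internally, make the three linkages immediately 3' of it phosphorothioate. In the 3' arm, make that base an LNA.

Retention may vary with locus and spacing, so test both strands, protected and unprotected, alongside a selectable-only oligo and a mock to measure spontaneous resistance. Transfect a few million dividing cells per condition, starting near 3 micrograms per six-well well for lipofection. Allow two to four days before selecting, or about a week for 6-thioguanine selection of HPRT loss.

Sequence pooled survivors first, using primers outside the oligo, to estimate co-editing. Then pick accordingly (48 colonies is ample at 10%, ten at 70%), confirm by Sanger and subclone mixed ones. If doubles are rare, try 35 to 45 bases, lengthening the arm carrying the unselected change.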